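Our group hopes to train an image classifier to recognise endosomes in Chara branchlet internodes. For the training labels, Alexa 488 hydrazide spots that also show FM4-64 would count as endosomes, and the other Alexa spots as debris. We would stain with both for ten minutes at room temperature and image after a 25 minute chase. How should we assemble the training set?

Start with the staining, or your rule will file more than 40% of Alexa-positive endosomes as debris. That many lack detectable FM4-64 after a short warm pulse, and the classifier would learn the error. Calling them a sorted subtype would be unjustified too. Instead, incubate with 2 mM Alexa 488 hydrazide and 10 µM FM4-64 for 45 minutes on ice, rinse, and wait about 40 minutes at room temperature. Over 90% will then show both colours. Take your positive examples from those cells, and leave the remaining Alexa-only spots out of the debris class.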